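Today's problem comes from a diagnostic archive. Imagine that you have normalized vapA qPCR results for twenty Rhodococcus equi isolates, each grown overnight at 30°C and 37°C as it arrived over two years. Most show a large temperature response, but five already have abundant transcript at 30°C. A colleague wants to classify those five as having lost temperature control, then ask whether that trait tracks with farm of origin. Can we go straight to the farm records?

Numbers like these accumulate one batch at a time, in whatever tubes the laboratory has in stock. That matters because certain plastics lift vapA transcript at 30°C by dozens of times, and the effect changes from lot to lot. A normal isolate can therefore look deregulated. If one farm's samples arrived together, a carton of tubes could create your whole association.

Before classifying anything, regrow the isolates in glass, including their starters. Use three independent cultures per temperature, with neutral broth and matched growth phase. Normalize to stable reference genes, and express each isolate's 37°C level relative to its own 30°C glass level. A ratio around a hundredfold or more indicates ordinary control. Only isolates that stay high at 30°C in glass remain candidates for your farm analysis.

Can we just correct the old values? We cannot, because no single factor fits every lot. The effect is also documented in very few strains, so if old tubes remain, test several per lot against glass at 30°C with the same fill and shaking.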